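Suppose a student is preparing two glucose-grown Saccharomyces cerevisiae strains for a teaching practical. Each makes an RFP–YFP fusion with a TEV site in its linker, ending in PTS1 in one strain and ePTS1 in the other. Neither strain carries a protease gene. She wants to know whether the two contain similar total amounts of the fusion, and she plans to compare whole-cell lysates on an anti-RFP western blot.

Question 1. When does a blot of this fusion mislead?

It misleads when import is raced against cytosolic TEV protease and the surviving full-length band is taken as a measure of import. In glucose-grown BY4741, PTS1 and ePTS1 then give matching bands, although imaging at high protease shows about tenfold stronger peroxisomal enrichment with ePTS1. Ranking the tags calls for the ratio of peroxisomal to cytosolic RFP brightness.

Question 2. Does that concern apply to her strains?

No. They make no TEV protease, so there is no race, and she is asking only how much protein is present. A whole-cell lysate pools the cytosolic and peroxisomal reporter, which is exactly what a total requires.

Question 3. How should she proceed?

She should harvest replicate cultures at the same density, extract them identically and load equal amounts of protein. A dilution series will show whether the signal is in the linear range. She should then divide each anti-RFP signal by the total protein stain for its lane and compare the strains on the blot, as planned.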